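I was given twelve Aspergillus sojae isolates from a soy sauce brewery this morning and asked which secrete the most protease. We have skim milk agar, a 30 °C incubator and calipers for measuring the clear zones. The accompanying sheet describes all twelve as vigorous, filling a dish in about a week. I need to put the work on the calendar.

Such quick spreaders could cover their own clearing, and an earlier reading might catch too little enzyme. I'll give them 3 days at 30 °C, mark the edges, then refrigerate them, wrapped, for 7 days at 4 °C. Cold should halt growth while the secreted protease keeps digesting outward. On day 10, I'll record colony and clearing diameters and take half their difference as halo width. I can't assume this schedule suits A. sojae, so a pilot must first show colonies staying at their marks and a known producer clearing beyond its edge.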